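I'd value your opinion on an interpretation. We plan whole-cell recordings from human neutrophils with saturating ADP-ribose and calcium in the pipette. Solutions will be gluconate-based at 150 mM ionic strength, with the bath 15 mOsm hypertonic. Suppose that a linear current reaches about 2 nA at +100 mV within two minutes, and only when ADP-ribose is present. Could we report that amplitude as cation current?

You are treating a reduced background as absent, so the question is how large the leftover could be. Incomplete suppression misleads when what survives is comparable to the signal. In neutrophils, dialysis activates an anion current even in slightly hypertonic baths, and gluconate carries some of it. That is why cation currents of a few picoamperes call for NPPB or perforated patch.

Your supposed current, though, is 2,000 pA. At your ionic strength, the anion current reaches only tens of picoamperes over the first five minutes in chloride, and less in gluconate. It could not appreciably change that amplitude.

So yes, report it as ADP-ribose-activated cation current. Use the solutions as planned, measure at the plateau, and present the amplitudes alongside those from cells without ADP-ribose.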